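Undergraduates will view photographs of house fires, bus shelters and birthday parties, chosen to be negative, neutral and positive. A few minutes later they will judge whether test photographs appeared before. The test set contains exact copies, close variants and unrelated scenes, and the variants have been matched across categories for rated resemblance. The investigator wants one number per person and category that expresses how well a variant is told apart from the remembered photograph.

Give participants a "similar" answer alongside "old" and "new," and score it separately. Define the answers identically for everyone: "old" is identical, "similar" resembles a studied picture, and "new" is completely new.

A simplified model shows why. Suppose a variant, or lure, brings its original to mind with probability r, after which the change is noticed with probability c. With two answers and no guessing,

P(new | lure) = rc + (1 − r).

Only rc reflects discrimination. The total equals 1 − r(1 − c), which rises as retrieval worsens. If exact copies, or targets, prompt retrieval with probability t, subtracting their "new" rate leaves rc + (t − r). Retrieval failure still contributes whenever lures are weaker reminders than targets, however well resemblance is matched.

Now allow the third answer, and let g be the chance of choosing it when nothing is retrieved:

P(similar | lure) = rc + (1 − r)g.

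Unrelated scenes, or foils, estimate g, so include them in every category. Subtraction gives the discrimination index:

P(similar | lure) − P(similar | foil) = r(c − g).

This approximates rc when guessing is rare. Failed retrieval now lowers the score, which explains how the two indices can order emotional and neutral pictures oppositely.

Calculate this index per person and category, and apply a repeated-measures analysis. Calculate recognition as P(old | target) − P(old | foil). Report P(new | lure) − P(new | target) only for comparison, expecting smaller values than two answers would give.

Next, examine all response proportions. Excess "old" answers to lures suggest confusion, excess "new" answers suggest failed retrieval, and frequent "similar" answers to targets suggest uncertainty.

Finally, arousal could influence these probabilities. Obtain independent ratings for every picture, foils included, and compare high- and low-arousal halves within each valence, matched on valence ratings.

The model is an idealization, and neither index directly measures neural pattern separation. Empirical support is limited to young adults tested immediately after viewing each picture for a few seconds, so pilot other conditions.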